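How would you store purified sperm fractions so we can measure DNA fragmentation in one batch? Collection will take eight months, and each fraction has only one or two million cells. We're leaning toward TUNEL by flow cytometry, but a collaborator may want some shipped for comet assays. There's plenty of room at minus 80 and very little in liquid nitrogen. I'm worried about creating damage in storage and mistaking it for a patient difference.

Split each fraction on collection day, fixing cells for TUNEL and freezing unfixed cells for comet.

1. For TUNEL, fix about three quarters in 2% paraformaldehyde for 30 minutes, wash, and store in 70% ethanol at minus 20. Use low-binding tubes and few spins to limit losses.
2. For comet, freeze two small aliquots at minus 80 in your collaborator's preferred medium, and ship on dry ice.
3. To detect storage damage, aliquot one low and one high fragmentation sample both ways, and test fresh and at one, four and eight months. If they drift, switch to smaller, more frequent batches.

Keep collection-to-storage time constant, thaw only once, and recruit patient groups concurrently so storage age can't mimic a group difference. Save any nitrogen space for the comet aliquots.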